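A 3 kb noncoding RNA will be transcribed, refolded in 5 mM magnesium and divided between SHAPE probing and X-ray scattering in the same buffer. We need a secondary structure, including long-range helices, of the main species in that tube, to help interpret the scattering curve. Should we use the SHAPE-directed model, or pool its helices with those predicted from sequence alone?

Favouring one signature can exclude real cases that lack it, because every error falls on the same class. Genome assemblers who demand end-to-end matches, for instance, lose true joins at repeats whose tips come from elsewhere. SHAPE-directed folding can likewise omit functional pairings, probably transient or protein-dependent ones, which is why a functional search should also draw on an unrestrained fold.

That harm arises only when the wanted pairings lie outside the dominant refolded conformation. Here that conformation is the very thing being sought, and both measurements use the same sample. Pooling would add helices for which this sample offers little support. Take the first option.

1. Normalise the reactivities as usual.
2. Fold the full sequence with SHAPE restraints, using a slope of 2.6, an intercept of −0.8 kcal/mol and no distance limit.
3. Use that model to interpret the scattering.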